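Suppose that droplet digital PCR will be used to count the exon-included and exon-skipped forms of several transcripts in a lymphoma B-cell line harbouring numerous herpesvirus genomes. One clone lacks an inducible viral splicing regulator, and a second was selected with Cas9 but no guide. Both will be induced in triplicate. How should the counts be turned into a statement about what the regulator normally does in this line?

Induce the parental line alongside the two clones, and measure both protein and splicing in all three. The reason follows from what the counts represent.

Each count reflects the abundance of a transcript multiplied by the share spliced in that way. Abundance cancels in the ratio PSI = 100 × inclusion/(inclusion + exclusion).

Call the parental, control and knockout PSI values P, C and K. The question concerns P − K, whereas two clones supply only C − K. These are related by:

P − K = (P − C) + (C − K).

Using the clones alone therefore assumes that P − C is zero. Yet in BCBL-1, a line of this kind, induced Cas9-only clones have much less ORF57 than parental cells while still supporting lytic replication. They do reveal real splicing changes of about twofold. But if some targets need more protein than such a control makes, C − K could be zero while P − K is large. More droplets cannot supply the missing term.

To judge the control, blot it beside serial dilutions of parental lysate, with an induction marker. Calculate PSI for several established targets too, because one target's response does not establish another's.

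If the control is low and only P differs from K, suspect dosage. Try restoring the regulator in the knockout in steps up to the parental level. If PSI tracks the dose, adopt a control near that level, using parental cells when no clone qualifies.

K carries an assumption as well. If other factors have taken over in the knockout, as is likely for K8 splicing in BCBL-1, even P − K can vanish, and the blot will not reveal why. When all three splice alike, or a null persists with a full-strength control, first try acute depletion in parental cells, leaving little time to adapt.

Reserve rescue and depletion for nulls that carry the conclusion. Infer little influence under these conditions only when control expression is parental, known targets respond and depletion agrees.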